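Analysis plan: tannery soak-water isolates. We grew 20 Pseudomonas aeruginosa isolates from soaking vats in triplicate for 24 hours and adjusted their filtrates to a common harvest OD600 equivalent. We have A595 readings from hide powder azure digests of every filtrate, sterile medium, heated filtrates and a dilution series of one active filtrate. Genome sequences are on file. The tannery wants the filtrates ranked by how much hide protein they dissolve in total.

Dye released from hide powder reports the combined action of whichever proteases can digest it. That becomes a problem when the reading is used to classify isolates for comparison with lasR genotype, because a mutant can lose most of its activity against casein and elastin and still look normal on hide. Such a classification should rest on casein and elastin together, even if hide separates a reference parent from its mutant.

Here, the requested quantity is total hide protein dissolved. Digestion counts whichever enzyme causes it, and no claim about LasR depends on the ranking. We will therefore analyse the existing readings in the ordinary way.

1. We will confirm that all digests used the same substrate mass, filtrate volume, temperature and incubation time, and that undigested powder was removed before reading.
2. We will subtract the mean sterile-medium A595 from every reading in the same run.
3. We will check that heated filtrates read near the blank. Any that do not will be examined for pigment, suspended particles or surviving activity.
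4. We will plot corrected A595 against concentration for the dilution series and identify the range in which the signal rises steadily. Samples above it will be diluted and assayed again, and those below it will be reported as below the quantification limit.
5. We will convert each reading to relative activity from that curve and multiply by any additional dilution factor.
6. We will rank isolates by the mean of their three cultures and show the individual values and standard deviation. Neighbours whose differences fall within replicate scatter will be treated as unresolved.

The report will describe the result as bulk hide-degrading activity at equal culture density under these growth conditions. No additional substrate is needed to answer the tannery's question.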